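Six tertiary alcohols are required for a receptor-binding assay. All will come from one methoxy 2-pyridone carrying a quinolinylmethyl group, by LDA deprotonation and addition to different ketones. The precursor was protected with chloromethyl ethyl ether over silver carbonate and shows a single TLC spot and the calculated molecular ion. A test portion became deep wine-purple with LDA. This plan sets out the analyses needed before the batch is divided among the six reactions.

The first analysis will locate the ethoxymethyl group, and until then we will presume it is on nitrogen. With this chloromethyl ether, silver carbonate can give pure N-isomer despite its reputation for O-alkylation. Purity and mass cannot reveal this. Nor can the purple colour, which the N-isomer can produce without adding to ketones.

We will identify the acetal methylene by HSQC. A carbon shift near 91 ppm passes. A shift of 71–78 ppm, supported by HMBC correlations to both carbons adjoining nitrogen, means the protection must be repeated before any lithiation work.

In that event, free pyridone at 0.3 M in dry DMF will receive diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents, contained as a volatile carcinogen). After 3 hours at room temperature and aqueous work-up, we will measure the crude ratio by NMR and separate the isomers on silica. DMF matters, because it can favour oxygen severalfold where dichloromethane favours nitrogen.

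Since generality is uncertain, the verified O-ether must give an adduct with one ketone before we commit the rest.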